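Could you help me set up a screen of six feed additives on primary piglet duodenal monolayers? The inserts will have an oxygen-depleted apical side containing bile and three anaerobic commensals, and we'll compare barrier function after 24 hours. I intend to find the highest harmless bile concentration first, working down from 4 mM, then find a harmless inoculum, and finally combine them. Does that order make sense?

Combine them from the outset. In low-oxygen human duodenal co-cultures, 4 mM bile and commensals are each destructive, yet together they spare the epithelium. If bacteria relieve the stress that bile causes under low oxygen, piglet cells could benefit too, and your sequence would discard a usable dose.

Run triplicates of 0 and 4 mM bile, with and without commensals, under the screen's oxygen conditions. Read live/dead staining and Lucifer Yellow permeability at 24 hours. If combined wells match those with neither, screen at 4 mM, even when both ingredients fail separately.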